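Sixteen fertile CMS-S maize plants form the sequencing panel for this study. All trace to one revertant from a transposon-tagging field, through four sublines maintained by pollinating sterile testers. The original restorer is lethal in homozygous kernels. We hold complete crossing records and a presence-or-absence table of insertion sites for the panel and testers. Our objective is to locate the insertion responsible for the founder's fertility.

Candidates will not have to occur in every plant. Each round of propagation selected for functional pollen, including grains newly mutated at other restorer loci, so the founder's allele may have been replaced along some lines of descent.

After excluding tester insertions, we will accept sites with up to two absences. For 16 independent plants and a nominal 5% exception rate, this preserves the causal site about 96% of the time, compared with 44% when none are allowed. That rate is an assumption, to be updated from follow-up genotyping.

Before rejecting any site, we will draw its absences on the pedigree. A replacement restorer is inherited, so absence throughout a subline will be scored as one possible event. Concordance will determine rank, but perfect scores will not displace other qualifying sites.

PCR-verified noncarriers will be testcrossed to CMS-S plants heterozygous for the founder's allele. Only an allelic result, meaning approximately half defective kernels, will be held against a site. Linked finalists will be resolved with recombinants and the gene validated with independent alleles.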